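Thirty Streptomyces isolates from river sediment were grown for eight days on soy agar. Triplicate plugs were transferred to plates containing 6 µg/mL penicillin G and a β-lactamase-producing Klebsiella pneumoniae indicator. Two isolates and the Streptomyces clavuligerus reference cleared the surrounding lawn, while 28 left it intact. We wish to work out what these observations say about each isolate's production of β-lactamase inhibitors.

Growth stops where surviving penicillin exceeds some threshold M. As a simplified model of the likely mechanism, let P be the starting concentration and s the fraction escaping hydrolysis. More inhibition raises s. A zone requires

P × s > M, or equivalently s > M/P.

At 6 µg/mL, s must exceed M/6. At 60 µg/mL, it need only exceed M/60. Any isolate between these limits is active yet invisible on the original plates. Replication moves neither limit, and the strong reference exceeds both, so neither exposes the gap.

The procedure follows from this.

1. To look inside the gap, test plugs at both 6 and 60 µg/mL. Clearing only at 60 suggests weaker or scarcer inhibitor.
2. At P = 0, protecting penicillin cannot create a zone. Include that plate to recognize antibiotics, which may conceal an inhibitor.
3. Uninhibited enzyme must still protect the cells. Verify confluent growth and inactive sterile plugs at 60, and otherwise titrate to the highest dose giving an even lawn.

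The model does not establish 60 as optimal, and experimental support is limited, so include a known weak producer if possible. Confirm hits with nitrocefin, and report isolates blank throughout as "not detected" under the stated conditions.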